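If bacteria thrive in phosphate buffer but falter once succinate is added, the quick verdict is that succinate inhibits them. Yet in mildly acidic broth without the concentrated phosphate, succinate can slightly encourage growth. The buffer changes the answer, possibly by raising ionic strength, while passing its own control.

Materials scientists face a similar trap. Citrate-stabilised gold particles can release dye from lipid vesicles in saline, yet do almost nothing in sugar solution. Why is unsettled, and the salt-only blank stays flat. Each experiment has a concentrated ingredient whose influence stays invisible until someone varies it.

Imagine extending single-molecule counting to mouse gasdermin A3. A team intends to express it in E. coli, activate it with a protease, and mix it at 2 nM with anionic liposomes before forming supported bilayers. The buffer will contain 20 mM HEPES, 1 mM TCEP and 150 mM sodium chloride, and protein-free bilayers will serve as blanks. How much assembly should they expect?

Those blanks resemble the phosphate-only culture and the salt-only vesicles, since they cannot show what the medium does together with the thing being tested. TCEP is a reactive ingredient in enormous excess over the protein. The earlier cases exaggerate an effect, but here there is a particular reason to suspect an underestimate. In the related mouse gasdermin D, at nanomolar levels, 1 mM TCEP, DTT or 2-mercaptoethanol can leave far fewer molecules stably on the membrane. A3 might thus be wrongly labelled a poor assembler.

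Findings on gasdermin D itself are inconsistent across laboratories, so A3 needs its own test. The team should start without reductant, exchanging stock buffers as needed, and add 1 mM back to a matched sample. Spots per area come before any size analysis, and a drop with TCEP would be grounds to keep it out. They should also assay for hydroxylamine-sensitive acylation before trying to protect the cysteines, since gasdermin D can acquire a fatty acid even in E. coli.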